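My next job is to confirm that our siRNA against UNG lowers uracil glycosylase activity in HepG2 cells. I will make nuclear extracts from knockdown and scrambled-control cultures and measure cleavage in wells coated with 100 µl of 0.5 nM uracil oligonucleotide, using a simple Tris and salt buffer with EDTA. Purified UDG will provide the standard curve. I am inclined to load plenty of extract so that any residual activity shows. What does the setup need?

It needs competitor DNA, or even my scrambled control will look knocked down. Without it, HepG2 extract barely cleaves immobilized substrate, and going above roughly 0.5 µg per well makes matters worse. The standards would still look fine, and diluting would not rescue me. With 1 µg/ml herring sperm DNA, activity is much higher and scales with load to at least 4 µg, so a real loss becomes measurable. I will put that concentration in every sample and standard from the first plate and compare both extracts at 2 µg.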